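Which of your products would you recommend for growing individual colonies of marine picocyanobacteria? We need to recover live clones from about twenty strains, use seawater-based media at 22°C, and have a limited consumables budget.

I'm an AI assistant and don't sell products, but I'd buy low-melting-point agarose from any reputable supplier and make pour plates. Picocyanobacteria generally recover better inside soft agarose than on ordinary agar, and 25 g makes over 300 plates.

- Autoclave the agarose separately in pure water, then mix with warm sterile medium to about 0.3%, keeping the salinity near normal.
- Add 1 mM filter-sterilised sodium pyruvate to scavenge peroxide.
- Cool to about 28 to 30°C, add cells and pour 25 mL per dish, trying roughly 100, 1,000 and 10,000 cells per strain.
- Incubate upright in a clear, humid box at 22°C and 10 to 20 µmol photons/m²/s for three to eight weeks.
- Pick colonies into 1 to 2 mL of medium, then replate once to be confident they're clonal.

Washed agar is cheaper and suits robust Synechococcus strains, while dilution to extinction in 96-well plates is the fallback for those that won't form colonies. Prochlorococcus often needs a helper bacterium such as Alteromonas.

If clones must also be bacteria-free, embed only helpers (100,000/mL), overlay a 0.2 µm polyethersulfone filter, spot about one cyanobacterium per 10 µL drop and dry completely. Helpers support growth through the filter, and contaminants can't swim to colonies. Success varies by strain, so check purity in marine broth and by DNA staining.

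Try three strains first, so that you can check the gel sets and the cells survive before committing all twenty.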